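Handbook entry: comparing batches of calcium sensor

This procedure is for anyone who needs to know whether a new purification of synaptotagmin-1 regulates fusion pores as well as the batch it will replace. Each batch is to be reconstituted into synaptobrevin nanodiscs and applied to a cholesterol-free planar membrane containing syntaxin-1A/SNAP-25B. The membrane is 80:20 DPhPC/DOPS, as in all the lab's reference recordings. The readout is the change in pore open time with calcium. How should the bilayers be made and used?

Paint these bilayers from decane. A different preparation is needed when a chain-packing experiment calls for saturated DPPS, which does not dissolve in decane, according to bench experience rather than formal measurement. That lipid is dried over the aperture from water. Here the phosphatidylserine is unsaturated DOPS, and conventional painting works for its 80:20 mixture with DPhPC. DOPS is also the intended lipid, so nothing is being substituted.

1. Combine the DPhPC and DOPS stocks at 80:20 and evaporate the storage solvent. Mixing them while dissolved distributes the two lipids evenly.

2. Dissolve the film in n-decane at the lab's usual working concentration. Decane carries the lipids to the aperture and forms the rim that supports the membrane.

3. Coat the aperture with a little of this solution and let it dry. The coating helps the bilayer attach to the cup.

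4. Mount the cup, fill both chambers with the standard recording buffers, and connect the electrodes. Using the reference buffers keeps currents comparable with earlier recordings.

5. Brush the lipid solution across the hole and follow the capacitance. It rises as the film thins to a bilayer.

6. Add t-SNARE liposomes to the cis chamber and allow them to fuse. A painted membrane has no protein until it is delivered this way.

7. Exchange the cis buffer and add nanodiscs. The exchange removes free liposomes that would otherwise compete for the discs.

8. Record in 0.5 mM BAPTA or 0.5 mM free calcium. The difference in open time measures the sensor's calcium response.

Run the old and new protein batches on membranes painted from the same DPhPC/DOPS stock, and compare their responses.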